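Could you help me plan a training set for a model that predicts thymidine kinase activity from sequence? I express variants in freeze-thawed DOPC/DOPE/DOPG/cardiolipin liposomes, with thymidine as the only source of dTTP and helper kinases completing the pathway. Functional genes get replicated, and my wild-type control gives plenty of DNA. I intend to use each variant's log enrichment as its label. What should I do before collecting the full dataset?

Secure the labels first. Phosphorylated products may leak between liposomes despite their charge, so your model could learn activity that dead variants borrowed from neighbors. Single-template loading cannot stop this.

Reformulate with about 30 mol% cholesterol, reducing the other lipids proportionally. Make separate wild-type and dead-kinase batches, then incubate each alone and pooled equally after thawing is finished, with external DNase. Any extra dead-gene amplification in the pool, measured by specific qPCR, indicates cross-feeding.

Cholesterol helps only partly and may behave differently with your enzyme, so test your current membrane alongside. Collect labels with whichever separates the controls best while yielding sufficient DNA.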